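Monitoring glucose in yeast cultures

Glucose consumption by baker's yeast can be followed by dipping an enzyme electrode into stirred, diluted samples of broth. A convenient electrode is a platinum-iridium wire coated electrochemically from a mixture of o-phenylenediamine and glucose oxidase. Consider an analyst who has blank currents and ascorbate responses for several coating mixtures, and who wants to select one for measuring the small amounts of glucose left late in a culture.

The coating must both exclude interferents and retain active enzyme, and these properties have to be tested separately. A few millimolar monomer is enough for exclusion. Enzyme retention can require far more, so that a 10 mM bath may yield sensors some fifty times less sensitive than a 300 mM bath. Raising the proportion of enzyme by diluting the monomer is therefore a poor strategy.

Prepare the first electrodes with 300 mM monomer. If cost matters, reduce the enzyme from 5 to 1 mg/mL, which ordinarily leaves sensitivity intact at that concentration.

Measure both glucose and hydrogen peroxide slopes on several electrodes per mixture, and divide the first by the second. A good sensor gives about 2%. A much smaller quotient with a normal peroxide slope places the fault with the enzyme. Finally, select the mixture with the smallest ratio of ascorbate current to glucose current at the levels expected in the samples.

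The monomer effect has not appeared consistently across laboratories. Confirm it by calibrating concentrated and dilute preparations side by side.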